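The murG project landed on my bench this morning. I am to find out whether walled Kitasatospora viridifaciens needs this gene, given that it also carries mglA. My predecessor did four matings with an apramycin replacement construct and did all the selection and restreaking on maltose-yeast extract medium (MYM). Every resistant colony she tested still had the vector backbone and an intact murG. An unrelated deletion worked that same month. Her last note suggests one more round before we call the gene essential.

Another round on MYM would probably tell me nothing new. Her construct gets in, but a murG deletion can be unrecoverable on that agar even though the finished strain grows normally on it. Having MglA does not guarantee recovery.

I need to change the medium on which the gene is lost. I will pour L-phase medium (LPMA) with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, adding 25 mM magnesium chloride and 5% horse serum after autoclaving. Fresh matings go on it at 30°C, with apramycin at 50 µg/mL and nalidixic acid overlaid after about 20 hours. I will keep the plates for two weeks.

All restreaks stay on LPMA too, since the second crossover is what removes murG. Backbone-sensitive, resistant colonies then get a sensitive PCR for leftover copies. Clean isolates go straight to MYM, where I will look for hyphae and spores after a week.

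I have no recovery frequency to plan around, so a parallel MYM selection will be my check.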